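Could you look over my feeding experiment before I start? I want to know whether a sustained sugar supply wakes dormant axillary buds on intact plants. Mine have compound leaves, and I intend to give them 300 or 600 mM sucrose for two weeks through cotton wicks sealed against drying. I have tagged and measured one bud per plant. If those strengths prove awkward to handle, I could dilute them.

Keep both strengths, since diluting abandons the doses you want to test. Both can form crystals along even a protected wick, leaving the plant underfed, so let a leaf take up the liquid directly.

At each tagged node, leave only the two leaflets closest to the stem. Cut the leaf's central stalk, or rachis, and put it instantly into a supported tube of solution. Top up regularly. A week later, shorten it by 0.5 cm to expose fresh tissue and resubmerge it. Experience is limited to rose, so pilot uptake if your species differs.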